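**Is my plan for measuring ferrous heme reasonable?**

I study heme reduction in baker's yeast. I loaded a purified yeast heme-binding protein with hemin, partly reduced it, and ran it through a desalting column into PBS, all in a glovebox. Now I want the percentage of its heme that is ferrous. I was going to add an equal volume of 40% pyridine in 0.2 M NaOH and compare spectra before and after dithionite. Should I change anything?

The detail that matters is that your sample is purified, desalted protein. Strong pyridine is a concern when you recover hemin from whole yeast, because 40% makes the ferrous peak grow, probably as injured cells release their reductants. In that setting you would extract briefly at 10% and spin the cells away before going to 20%. Your tube contains no cells, and the column has removed the excess reductant, so your usual mixture is appropriate.

In the glovebox, combine 500 µL of sample with 500 µL of fresh, deoxygenated reagent. Leave out ferricyanide, which would oxidize the heme you want to measure. Seal 900 µL in a cuvette before taking it out, as even a minute in air costs signal. Record 500–600 nm a few times to make sure the reading holds.

Finally, add 10 µL of 0.5 M dithionite in 0.5 M NaOH and record again. Subtract the blank and baseline, divide the earlier A557 by the final one, and multiply by 100 to get your percentage.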